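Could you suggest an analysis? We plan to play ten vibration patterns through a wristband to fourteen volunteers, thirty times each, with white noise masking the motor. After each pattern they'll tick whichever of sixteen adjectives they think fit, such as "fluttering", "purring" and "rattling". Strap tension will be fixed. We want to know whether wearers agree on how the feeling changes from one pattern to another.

Your volunteers each get to decide which response category carries a given change. Whenever observers have that freedom, the same change can be recorded in different columns, and a comparison that matches column to column counts it as disagreement.

Here, one wearer might move from "fluttering" to "purring" just where another moves from "rattling" to "humming". Their word proportions would barely correlate, and you might discard patterns that separate equally well for both. Subtracting each adjective's baseline wouldn't help, since it moves nothing between columns. The underestimate can be large with nerve stimulation, though the evidence is limited. For a wristband it's a suspicion, which you can check by calculating agreement both ways.

For your main measure, compute distances between patterns within each wearer, then correlate those across wearers. Build each person's pattern-by-adjective table of proportions, omitting trials where nothing was felt. Run a separate principal component analysis on each table, with columns centered but not standardized, and keep enough components for 95% of the variance. Take the Euclidean distances between the patterns' scores. Ten patterns give 45 unique distances, leaving out the zero diagonal, which would inflate agreement.

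Calculate Pearson's r for every pair of wearers, and estimate chance by shuffling each person's pattern labels. Report the mean beside the word-level correlation. If differing vocabularies are hiding agreement, the distance correlation should clearly exceed both chance and the word-level figure.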